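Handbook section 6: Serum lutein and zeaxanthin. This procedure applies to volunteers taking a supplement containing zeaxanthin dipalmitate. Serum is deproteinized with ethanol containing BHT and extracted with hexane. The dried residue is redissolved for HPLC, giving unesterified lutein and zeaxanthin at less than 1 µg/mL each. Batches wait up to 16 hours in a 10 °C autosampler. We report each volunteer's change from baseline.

These peaks arise because the gut hydrolyzes the supplement's esters and absorbs the free xanthophyll, which then circulates alongside dietary lutein. Their areas at 450 nm are proportional to concentration within the calibrated range.

1. Confirm what is in the vial, because this determines how it should be held. Extracts rich in intact, very apolar esters can read far too low after chilling, probably through crystallization, and need 20 °C plus an antioxidant. These serum extracts contain dilute free xanthophylls, so they need no such exception.
2. Leave the autosampler at 10 °C. The analytes remain dissolved, and cooling reduces degradation and solvent loss.
3. Retain the BHT and work in subdued light, since both pigments can oxidize and isomerize.
4. Place each volunteer's baseline and follow-up samples in the same batch, in random order, so that differences between days do not mimic a response.
5. Bracket the samples with control serum to catch ordinary instrument faults. When the controls pass, calculate concentrations from the standards and subtract each baseline.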